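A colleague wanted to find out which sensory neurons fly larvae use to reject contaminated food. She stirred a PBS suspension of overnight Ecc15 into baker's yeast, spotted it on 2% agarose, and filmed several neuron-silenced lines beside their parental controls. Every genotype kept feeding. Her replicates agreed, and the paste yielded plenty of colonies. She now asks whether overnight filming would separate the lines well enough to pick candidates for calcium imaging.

These films cannot identify candidates, because even the parental larvae had no response to lose. The likely reason is the agarose. Larvae quickly abandon Ecc15-laced yeast on nutrient agar but stay in it on agarose. Overnight cells are in stationary phase and apparently must restart their metabolism to become repellent, and yeast paste alone is insufficient. That explanation is an inference, since the cue is unidentified. Her colonies prove only that the cells were alive, and replicates can agree perfectly when all of them lack the stimulus.

Before filming longer, she should change the plate. She should mix 100 µL of OD600 200 suspension into 0.5 g of yeast, spot 100 µL portions on LB agar and agarose, and wait 30 minutes at room temperature. She should then follow at least 40 rinsed second-instar parental larvae per plate in darkness for 2.5 hours. Most should leave on LB, while clean yeast, heat-killed Ecc15 and harmless E. coli on LB should retain them. Once that holds, she can retest the silenced lines on LB and image those that fail to leave.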